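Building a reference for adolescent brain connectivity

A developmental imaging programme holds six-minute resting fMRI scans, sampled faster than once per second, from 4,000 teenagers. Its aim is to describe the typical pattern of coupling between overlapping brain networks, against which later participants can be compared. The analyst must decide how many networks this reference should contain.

Fit stochastic PROFUMO at 25, 100 and 150 modes. First count the non-empty, non-artefactual modes, since classic PROFUMO may retain only about 40 and upgrading does not guarantee more. Then correlate participants' Fisher-transformed, regularised partial correlations. Despite brief scans, expect sparser, much more consistent connectivity at 100–150. A compact fit probably blends distinct signals and so creates false edges, whereas larger fits add overlapping subcomponents alongside intact networks. Confirm this in teenagers, using time courses regressed without the group prior, which could itself inflate agreement.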